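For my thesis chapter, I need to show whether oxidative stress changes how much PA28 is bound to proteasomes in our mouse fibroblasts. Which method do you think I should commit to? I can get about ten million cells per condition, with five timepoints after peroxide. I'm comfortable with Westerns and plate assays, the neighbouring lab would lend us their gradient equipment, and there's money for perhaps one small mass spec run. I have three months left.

Commit to native PAGE followed by Western blotting. It separates bound from free PA28, needs little material and fits a whole time course on one gel, whereas gradients are slow and can strip PA28 off.

1. Spend two weeks optimising, using cells treated with interferon gamma as a positive control for PA28αβ.
2. Lyse by freezing and thawing in 50 mM Tris pH 7.5, 5 mM magnesium chloride, 2 mM ATP and 10% glycerol. Omit NaCl, since binding is salt sensitive, and keep DTT low and constant, since it can reverse oxidative changes.
3. Run 20 to 30 µg of fresh lysate on 3 to 8% Tris-acetate gels with native buffer containing ATP and magnesium, for about four hours at 150 V in the cold.
4. Image activity with 50 µM LLVY-AMC, soak in SDS buffer, transfer and probe for PA28α and a 20S alpha subunit. Include PA28γ if you're interested in the nuclear form.
5. Quantify comigrating PA28 relative to 20S across four independent experiments with time-matched untreated controls. Blot total PA28 too, to distinguish recruitment from increased expression.

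Confirm the peak timepoint by low-salt 20S immunoprecipitation. If native gels aren't working by week three, make that your main method, with mild crosslinking if needed. Save the mass spec for replicated control and peak pulldowns, and keep the last month for writing.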